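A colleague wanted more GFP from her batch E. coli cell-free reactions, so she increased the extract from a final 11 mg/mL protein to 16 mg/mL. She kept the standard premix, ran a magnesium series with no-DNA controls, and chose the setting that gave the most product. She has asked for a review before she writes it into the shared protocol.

Her procedure is sound. Adding extract to an unchanged premix becomes a problem when final protein goes well above the usual 10–20 mg/mL. There the optimal nucleoside triphosphate (NTP) level rises, and two to three times the normal amount may be needed to recover yield. Her reactions contain 16 mg/mL, which is within the range that the premix was designed for. Multiplying the NTPs would be more likely to inhibit them. She should keep the standard NTP level, confirm her magnesium choice with a routine repeat, and write up the protocol.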